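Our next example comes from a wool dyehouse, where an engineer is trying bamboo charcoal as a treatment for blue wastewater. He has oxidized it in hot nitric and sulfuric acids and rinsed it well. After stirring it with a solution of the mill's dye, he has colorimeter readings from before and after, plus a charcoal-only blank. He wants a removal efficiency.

Absorbance at one wavelength can fall while the dye stays dissolved. Heavily oxidized char, even rinsed, may leak fragments that seemingly bind dye and slide its band about 35 nm redward. A charcoal-only blank has no dye to show this.

We can't assume bamboo does it, so he must look. He records complete spectra, subtracts the blank's, and compares with untreated dye at the same pH. Only with peak, shape and response unchanged does the percentage drop in concentration mean removal. If the peak has moved, he reports the shift and withholds the efficiency.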